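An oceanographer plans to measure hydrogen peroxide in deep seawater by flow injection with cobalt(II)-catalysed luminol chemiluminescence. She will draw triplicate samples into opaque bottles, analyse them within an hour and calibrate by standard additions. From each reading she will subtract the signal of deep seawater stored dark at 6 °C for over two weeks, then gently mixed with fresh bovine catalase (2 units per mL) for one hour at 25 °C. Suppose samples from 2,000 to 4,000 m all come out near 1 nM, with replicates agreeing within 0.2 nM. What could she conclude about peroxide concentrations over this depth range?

Subtraction would underestimate peroxide if the blank retained an appreciable fraction of 1 nM. One catalase unit destroys about 1 µmol per minute at roughly 10 mM peroxide, so 2 units per mL gives a rate constant near 0.2 per minute. Removal remains first order at nanomolar levels, making an hour roughly 17 half-lives. Even at a third of that activity in seawater, only about 2% of the aged water's already low peroxide would remain, well below the replicate scatter. Standard additions account for seawater's effect on sensitivity.

She can conclude that peroxide is about 1 nM from 2,000 to 4,000 m, with no variation resolved beyond roughly 0.2 nM.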